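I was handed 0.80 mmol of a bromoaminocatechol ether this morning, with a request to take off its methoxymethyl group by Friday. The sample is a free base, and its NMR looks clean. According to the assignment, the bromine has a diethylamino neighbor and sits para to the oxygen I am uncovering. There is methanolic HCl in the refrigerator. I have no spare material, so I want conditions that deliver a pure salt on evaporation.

That bromine position worries me. Both donors favor protonation at its carbon, so HCl could leave me with some debrominated arene and some aryl chloride. With HBr, any halogen released should be Br₂, which can rebuild my compound.

For the whole sample, I need 8 mL of dry methanol at −60 °C and 0.24 mL of acetyl bromide, added slowly. I will stir for half an hour cold and about twelve hours at room temperature, then evaporate to the hydrobromide. The method has little precedent, so I will first try a few milligrams and check by LC-MS.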